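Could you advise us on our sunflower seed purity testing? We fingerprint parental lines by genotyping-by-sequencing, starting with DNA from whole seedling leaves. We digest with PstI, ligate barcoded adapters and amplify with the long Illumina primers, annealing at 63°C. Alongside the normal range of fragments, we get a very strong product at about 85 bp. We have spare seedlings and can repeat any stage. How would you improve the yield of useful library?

Find out which template makes that product before you titrate adapters. Being too small for a library molecule does not make it a dimer, because primers can copy unligated plant DNA through imperfect matches. In common bean PstI libraries, mitochondrial DNA is the probable source of a dominant product near 90 bp. Its structure is unknown, and the explanation may not carry over to sunflower, so begin with a diagnosis.

1. Prepare separate nuclear, chloroplast and mitochondrial DNA samples. Run them through your unchanged workflow beside total DNA, lambda DNA and a water blank.

2. Read the pattern. Product in the blank or lambda calls for work on your reagents. Product restricted to the mitochondrial and total samples justifies the steps below. Do not assume chloroplasts are responsible just because leaves are full of them.

3. Remove organelle DNA while the nuclei are still whole. Stir frozen, powdered young leaf into buffer containing 100 mM Tris-HCl (pH 8), 50 mM NaCl, 1% beta-mercaptoethanol and 0.5% Triton X-100. Organelles dissolve and spill their DNA, which you discard with the supernatant after a 10-minute spin at 200 g. Extract the pelleted nuclei, then digest and ligate normally.

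4. Drop the 63°C step so that weak primer matches are less stable. Confirm that your primers can anneal at 72°C. Program an initial 2 minutes at 95°C, roughly 24 rounds of 20 seconds at 95°C and 20 seconds at 72°C, and a closing 5 minutes at 72°C. Reduce the cycles if the profile slides toward shorter fragments. Adopt this together with the new extraction, as their individual contributions are uncertain.

5. Inspect the products now. You want the short peak reduced and the broad range retained.

6. Recover about 200 to 500 bp from a gel of the pooled libraries. Relying on this step alone would give an attractive trace without restoring the yield lost to competition during PCR.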